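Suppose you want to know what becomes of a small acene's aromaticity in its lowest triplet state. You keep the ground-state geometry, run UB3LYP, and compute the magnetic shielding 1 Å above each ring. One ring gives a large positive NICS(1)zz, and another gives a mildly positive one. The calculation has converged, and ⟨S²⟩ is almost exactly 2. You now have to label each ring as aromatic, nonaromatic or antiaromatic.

The mildly positive ring should catch your eye. In small acene triplets, UB3LYP puts NICS(1)zz roughly 10–30 ppm above full π-space CASSCF, which includes nondynamic correlation. That ring could therefore be nonaromatic, however clean the spin. Recompute its shielding with CASSCF and gauge-including atomic orbitals (GIAO), making every valence π electron and orbital active. If you cannot afford that, add UHF-GIAO, which usually errs the other way. Keep labels that agree, and read modest values straddling zero as probably nonaromatic. The evidence covers few molecules, so check yours instead of subtracting a constant.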